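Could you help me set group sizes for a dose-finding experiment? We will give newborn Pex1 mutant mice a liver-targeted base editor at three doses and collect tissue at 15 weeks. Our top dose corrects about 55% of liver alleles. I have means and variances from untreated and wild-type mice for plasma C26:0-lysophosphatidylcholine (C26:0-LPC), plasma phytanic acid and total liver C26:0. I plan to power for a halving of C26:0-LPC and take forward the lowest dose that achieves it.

Change the endpoint first, or you could reject every effective dose. Expect roughly no fall in C26:0-LPC at 15 weeks, even in liver. It is a minor pool with its own supply and turnover, and can stay high while total hepatic C26:0 and histology recover.

Size the groups using your total liver C26:0 and phytanic acid variances. Choose the dose by their fractional rescue, (untreated − treated) / (untreated − wild type), with confidence intervals. Keep C26:0-LPC as an exploratory measurement, since the evidence covers only one model for about four months.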